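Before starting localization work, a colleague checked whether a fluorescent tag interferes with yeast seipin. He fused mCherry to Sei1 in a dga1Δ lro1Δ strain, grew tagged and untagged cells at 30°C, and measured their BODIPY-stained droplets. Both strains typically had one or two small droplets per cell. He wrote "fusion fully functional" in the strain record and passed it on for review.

Yeast restricted to steryl esters make so few, small droplets at 30°C that they look much alike with or without working seipin. His test could thus have passed a dead fusion.

He should repeat it after 24 hours at 37°C, adding sei1Δ in the same background. Ester stores and droplet numbers then climb, and seipin failure yields very small and very large droplets. The tag passes if its size distribution matches the untagged strain's, but only once he confirms that the cultures are viable, untagged cells gained droplets, and sei1Δ is unmistakably abnormal.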